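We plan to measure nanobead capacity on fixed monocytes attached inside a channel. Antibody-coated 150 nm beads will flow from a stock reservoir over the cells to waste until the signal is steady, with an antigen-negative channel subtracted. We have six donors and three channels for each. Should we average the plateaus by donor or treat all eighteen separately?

Ingestion of beads isn't a concern, because the cells are fixed.

Reading capacity from a plateau does call for care, since a finite portion of reagent can lose its active members before the target fills. In a tube, that probably explains why nanobead loading can halt around halfway until fresh beads are added. But it requires the cells to remain in the suspension that they have depleted. Yours continually receive unused beads, so an exhausted batch can't be what stops them.

Take the steady, background-subtracted signal as capacity under your flow conditions. Average the three channels for each donor, and report the mean and spread of those six values.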